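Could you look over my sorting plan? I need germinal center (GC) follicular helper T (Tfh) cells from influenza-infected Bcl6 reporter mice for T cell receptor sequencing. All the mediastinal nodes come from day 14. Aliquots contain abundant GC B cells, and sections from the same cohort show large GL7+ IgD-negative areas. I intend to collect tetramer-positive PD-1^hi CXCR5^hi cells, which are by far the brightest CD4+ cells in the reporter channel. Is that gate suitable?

Your harvest comes entirely from nodes with established GCs, so the usual gate is suitable. It misleads around days 6–7, when cells can be PD-1^hi CXCR5^hi before any GC exists and carry only intermediate Bcl6. You have no such samples, and your reporter signal fits mature GC-Tfh cells.

I would sort as follows.

1. Keep the suspensions cold after staining, and filter them just before sorting.
2. Select live, single, CD4+ CD44^hi tetramer-positive cells. Exclude B220+ events to limit contamination by T cells bound to B cells.
3. Draw the PD-1^hi CXCR5^hi gate above the intermediate population and use it for every mouse.
4. Collect each animal separately so that you can compare repertoires, and check purity if the yield allows.
5. Label the samples as day 14 GC-Tfh cells and sequence them.

Reports on Bcl6 timing vary among labs, so glance at each mouse's reporter intensity in the files you record during the sort. You do not need an extra time course.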